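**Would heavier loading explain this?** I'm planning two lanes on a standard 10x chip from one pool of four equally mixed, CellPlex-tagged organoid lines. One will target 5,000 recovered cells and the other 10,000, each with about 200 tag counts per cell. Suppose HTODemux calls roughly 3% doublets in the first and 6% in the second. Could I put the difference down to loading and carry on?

Yes, attribute it to loading and remove the doublets as usual.

The time to suspect the software is when doublet calls grow as tag reads are added to the same cells, or outrun an estimate from genotypes. HTODemux and GMM-Demux do mislabel singlets that way in deeply sequenced CellPlex pools of lung tumour cells, and organoids aren't necessarily exempt. That pattern would call for downsampling the reads and comparing against demux_tags or deMULTIplex2.

Your lanes, however, would have the same tag counts per cell, so depth would not account for the gap. Cell number would. The expected fraction of detectable doublets is D × (1 − Σp²), with p each line's share and D about 0.8% per 1,000 recovered cells on your chip. Four equal shares make the bracket 0.75. That gives 4% × 0.75 = 3% for the lighter lane and 8% × 0.75 = 6% for the heavier one, matching both your rates and the doubling.

Keep HTODemux, discard the flagged droplets and take the singlets from both lanes forward.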